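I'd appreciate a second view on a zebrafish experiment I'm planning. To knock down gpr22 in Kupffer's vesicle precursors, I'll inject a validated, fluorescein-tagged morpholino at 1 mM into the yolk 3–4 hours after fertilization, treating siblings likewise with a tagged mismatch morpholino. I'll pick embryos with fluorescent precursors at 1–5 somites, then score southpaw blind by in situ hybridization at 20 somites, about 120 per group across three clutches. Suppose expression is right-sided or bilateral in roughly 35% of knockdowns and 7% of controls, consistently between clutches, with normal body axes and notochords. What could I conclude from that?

A late yolk injection of 1 mM tagged oligo could conceivably disturb the vesicle by itself, but your mismatch siblings share the injection, dose, tag and selection. Their 7% includes any such damage, so it cannot explain 35%. That is roughly 42 affected embryos against 8, well beyond chance and consistent between clutches. Normal axes and notochords also argue against general toxicity or a broken midline barrier.

With a validated morpholino, you could reasonably conclude that targeting gpr22 in the vesicle's precursors disrupts left-sided southpaw expression, supporting a role for it in that lineage in establishing left-right asymmetry. Examining vesicle cilia and flow would then tell you how it acts.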